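Can two samples finish alike after very different histories?

Insect larvae reared in bulk show that they can. Each moist feed heats on its own schedule, so one box may overheat midway yet match its neighbour at harvest. The final temperature conceals the episode.

Likewise, small clots injected into the artery supplying a rat's brain block vessels but can clear within a day. Late sections look as though nothing arrived. In both, later events erase the evidence.

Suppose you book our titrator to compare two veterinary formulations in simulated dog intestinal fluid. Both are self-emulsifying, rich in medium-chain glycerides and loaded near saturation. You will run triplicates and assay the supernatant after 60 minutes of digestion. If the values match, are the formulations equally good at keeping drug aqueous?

That would establish agreement only at 60 minutes. Your endpoint is the harvest reading, and separated drug could vanish like the clots. A formulation with a deep early dip would then be overrated.

In standard fasted medium, such blends can hold most drug aqueous during dispersion and least in the first minutes of digestion, when it enters dense oil and precipitate before partly returning. Your medium needs its own check. We recommend piloting both formulations, sampling just before enzyme and at 5, 10, 15, 30 and 60 minutes, with immediate lipase inhibition. Compare the pre-enzyme values and the minima, expecting the latter near 5 minutes unless the pilot says otherwise.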